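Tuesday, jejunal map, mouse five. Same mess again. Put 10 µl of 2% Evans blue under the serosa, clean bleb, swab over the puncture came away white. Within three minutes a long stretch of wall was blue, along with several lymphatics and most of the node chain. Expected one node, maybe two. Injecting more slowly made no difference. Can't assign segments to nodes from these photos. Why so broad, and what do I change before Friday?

Most likely I'm using a tracer that's too mobile. Evans blue is soluble, so it spreads across neighbouring drainage territories in the wall and passes straight through the first node into the rest of the chain. The clean bleb and white swab argue against surface leakage, and slowing down didn't help, so I'll leave my needle technique alone.

For Friday, I'll switch to black Chinese calligraphy ink, such as AMI, which stays local and marks the draining node within seconds. India ink isn't a substitute, as it can sit under the serosa without draining. I'll start with 10 µl as supplied, using a Hamilton syringe and a 29G needle. Each mouse gets one site, centred on a vascular arcade at a measured distance from the ligament of Treitz. No massaging the bleb, as that could widen it.

Inks vary, so before then I'll try my bottle in one or two mice, watching from the moment of injection and keeping the loop warm, moist and slack. I want a compact spot and a clear channel leading to a marked node by one minute, which then becomes my time for photographing and scoring.

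If a long stretch of wall still stains, I'll cut the volume. If the spot stays tight but nodes darken one after another, I'm looking too late. If separate channels reach two nodes together, that's probably real shared drainage, normal for the jejunum, and I should record both.

Should the ink refuse to move from a good bleb, I'll try another brand. If I have none that works by Friday, my fallback is 1 µl of 0.5% Evans blue, filmed through the scope from before the injection and scored by which node colours first. With either tracer, I'll need the whole chain exposed and in focus before the needle goes in. The five mice so far can't give me assignments, but their photos are worth checking for any blue lymphatics that show where to aim the camera.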